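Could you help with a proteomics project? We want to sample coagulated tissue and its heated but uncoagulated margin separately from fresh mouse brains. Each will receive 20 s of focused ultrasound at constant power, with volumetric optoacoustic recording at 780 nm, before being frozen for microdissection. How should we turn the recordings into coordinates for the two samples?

You'll be sorting tissue with a signal that responds to two things, its temperature and its structural state. When two influences compete within one number, a strongly treated region can read lower than a mildly treated one.

Here warming increases the signal, while coagulation probably shades the core by scattering light. The core can brighten and then fade under continued sonication, finishing below the margin. If you chose by brightness, you could put margin into the tube marked "core".

Define coagulation by a break in the heating curve. Record 10 s of baseline, convert to fractional change, and average in ellipsoidal shells about 0.25 mm thick around the focus. Fit a saturating exponential to each, using only frames with the power on. Shells that rise, turn and fit poorly (try R² below 0.95) are your candidate core. Experience elsewhere is mixed, so verify this by histology in spare brains. The boundary is coarse and can fall a shell too far inward, so take core from the innermost flagged shells, and skip at least one unflagged shell before collecting margin.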